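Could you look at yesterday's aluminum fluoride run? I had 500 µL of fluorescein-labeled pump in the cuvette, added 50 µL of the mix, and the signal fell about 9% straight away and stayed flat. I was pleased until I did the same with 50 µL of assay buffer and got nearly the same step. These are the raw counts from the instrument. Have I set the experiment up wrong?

That step is dilution. Adding 50 µL to 500 µL leaves the protein at 500/550 of its starting concentration, a 9.1% drop. Your buffer control was the right one, and the main flaw is just the large addition. Subtract the background and multiply the counts after addition by 1.10. Any fluoride response is the remaining difference between the runs, which here is little or nothing.

Next time, add 5 µL or less of each concentrated stock. Typical final concentrations are 1 to 5 mM magnesium chloride, 2 to 5 mM fluoride and 50 to 100 µM aluminum chloride, near pH 7. Keep the fluoride stock in plastic, add the aluminum separately and last, and record for 15 to 30 minutes, since binding can be slow. Repeat with matched buffer additions.

If that stays flat, check that the prep responds to a known ligand, such as calcium followed by excess EGTA for SERCA, or potassium in low sodium for Na,K-ATPase. No response points to inactive protein or excess free dye, so wash the membranes or try another batch.

If that control works, remake the fluoride and aluminum stocks. The trapped state may also be just as bright as your starting state. You can test that by preincubating with aluminum fluoride and seeing whether it blocks or alters the usual ligand response.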